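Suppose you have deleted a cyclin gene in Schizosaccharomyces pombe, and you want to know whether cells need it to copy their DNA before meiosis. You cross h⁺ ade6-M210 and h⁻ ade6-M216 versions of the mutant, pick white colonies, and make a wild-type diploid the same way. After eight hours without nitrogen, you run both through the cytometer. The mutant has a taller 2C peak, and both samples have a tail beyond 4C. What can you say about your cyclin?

You can say very little yet. Adenine selection holds two ade6 alleles together, but meiosis depends on expressing both P and M information from mat1, and nothing you did keeps that locus stable. Some of your cells express just one mating type. They should sit at 2C, looking exactly like a replication mutant. Others mate and swell the higher peaks. Neither white colonies nor PCR on the whole culture will exclude this mixture, and it can change your answer.

So the step that matters most is rebuilding the strains. Make prototrophic mat1-P and mat1-M parents that both carry H1Δ17, a deletion that stops switching. Link natMX to one mat1 allele and hphMX to the other, and delete your cyclin in both with kanMX. Mate them on malt extract agar, and streak the next day onto yeast extract agar with nourseothricin and hygromycin. Now growth demands both alleles.

Pick fresh colonies, since overgrown ones can start meiosis. Inoculate minimal sporulation liquid, with nitrogen and without amino acids, at OD600 0.025. Grow overnight to 0.3–0.5, wash three times in nitrogen-free medium, and resuspend at 0.5.

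How will you know it worked? Build in two fluorescent reporters, driven by the map3 promoter for P and the mam1 promoter for M. Starved cells should light up in both colors, along the diagonal, and wild type should sporulate within 24 hours without mating. Gate away clumps, keeping roughly 70–95% of cells. Run mei3Δ to show 2C arrest and mei4Δ to show replication without spores. Then use the microscope, because a 4C cell may be heading for ordinary division.

If you are stuck with conventional diploids, add the reporters and analyze only small cells showing both.

Switching is the likely culprit, though that is unproven, because we changed the selection too. And don't expect tight synchrony, or assume that your answer covers fresh zygotes or Pat1-induced meiosis.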